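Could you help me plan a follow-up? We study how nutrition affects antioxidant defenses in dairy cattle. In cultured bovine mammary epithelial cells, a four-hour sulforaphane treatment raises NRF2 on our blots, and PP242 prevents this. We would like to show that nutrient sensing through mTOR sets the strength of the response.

The usual next move is to measure translation, since NRF2 is short-lived, but that assumes PP242 acted through mTOR. In HEK293T cells it can block induction when Torin1, rapamycin and starvation do not. Evidence is limited and mixed across labs, so check your bovine cells first. Run all four against vehicle, with and without sulforaphane, and compare the loading-normalized NRF2 increases. Most importantly, match Torin1 and PP242 for phospho-S6K and phospho-4E-BP1 suppression. If only PP242 blocks, suspect an off-target effect. If both do, confirm mTOR genetically.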